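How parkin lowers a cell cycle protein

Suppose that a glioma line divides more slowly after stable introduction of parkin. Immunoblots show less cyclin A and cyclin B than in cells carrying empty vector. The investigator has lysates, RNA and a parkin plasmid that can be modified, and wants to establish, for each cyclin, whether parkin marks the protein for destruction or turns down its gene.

Separate the activities by location. The catalytic mutant C431S also impairs repression, making transcriptional effects resemble degradation, and C431A cannot be assumed safer.

Attach a nuclear export signal (NES) to intact parkin's N terminus, confirm redistribution, and titrate wild type (WT) to equal abundance. Using normalized bands and empty vector (EV), calculate R = (EV − NES)/(EV − WT). Provided that the fusion stops lowering the mRNA, values near zero support repression, while values near one suggest that cytoplasmic degradation suffices. Evidence for this design is narrow, and export also removes nuclear degradation, so confirm with promoter and half-life assays.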